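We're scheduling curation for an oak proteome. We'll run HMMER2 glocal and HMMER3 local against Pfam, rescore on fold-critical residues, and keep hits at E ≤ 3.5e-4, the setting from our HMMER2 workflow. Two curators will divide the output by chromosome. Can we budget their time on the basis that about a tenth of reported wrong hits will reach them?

Your estimate borrows a pass rate from one search and lends it to another. Such rates depend on what gets reported, and a choosier search tends to leave errors that are harder to reject. HMMER3's prefiltering probably has this effect. Whatever the full cause, its wrong-superfamily hits look more significant after rescoring, so well over a tenth will pass and your curators will be overbooked.

Put a calibration run ahead of the schedule. Search sequences of known superfamily with each program, and find separately where 10% of reported negatives pass. HMMER3 should need something near 1e-6, several hundred times stricter than your HMMER2 setting. Confirm both on held-out superfamilies. Since equal percentages can hide unequal totals, book the curators' hours from the number of oak hits passing those two cutoffs.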